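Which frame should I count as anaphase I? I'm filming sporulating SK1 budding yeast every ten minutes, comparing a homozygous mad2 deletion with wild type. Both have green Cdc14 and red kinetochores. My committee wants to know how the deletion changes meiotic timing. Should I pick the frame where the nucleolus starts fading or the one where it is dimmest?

**Best answer:** Use neither. In mad2Δ and mad1Δ, though not mad3Δ, Cdc14 often comes out before kinetochores split at metaphase I, so scoring release exaggerates the speedup. Swap your green tag for Rec8-GFP and take the first frame of abrupt, sustained bulk loss. Some signal will remain near centromeres.

Also measure two intervals, one from kinetochore reclustering to splitting and another from splitting to Rec8 loss. Your deletion lengthens the former and shortens the latter, so a total reported alone would blur both effects.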